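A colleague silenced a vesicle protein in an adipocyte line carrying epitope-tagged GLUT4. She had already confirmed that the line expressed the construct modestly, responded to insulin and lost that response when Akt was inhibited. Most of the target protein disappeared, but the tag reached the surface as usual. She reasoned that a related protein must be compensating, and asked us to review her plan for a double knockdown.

Repeat the single knockdown in the parental line and measure its own surface GLUT4 before ordering more siRNAs. Use a validated antibody to the extracellular face on live, chilled cells, or use plasma membrane fractionation backed by glucose uptake. Compensation is a premature explanation, because a reporter that behaves well with insulin and drugs can be nearly blind to gene depletion. This has been shown directly for only one construct, but nothing she has done excludes it.

If she wants to keep using the line, she should run roughly ten established regulators through both lines together and verify similar depletion. She should also stain surface transferrin receptor, which is endogenous in both and reveals whether the knockdowns act alike. After normalising to non-targeting siRNA, she can fit reporter-line effects against parental effects. A GLUT4 slope close to one, with only replicate-level scatter, supports the line. A shallow slope despite good agreement for the receptor counts against it.

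Redundancy becomes worth pursuing if native GLUT4 also proves unaffected.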